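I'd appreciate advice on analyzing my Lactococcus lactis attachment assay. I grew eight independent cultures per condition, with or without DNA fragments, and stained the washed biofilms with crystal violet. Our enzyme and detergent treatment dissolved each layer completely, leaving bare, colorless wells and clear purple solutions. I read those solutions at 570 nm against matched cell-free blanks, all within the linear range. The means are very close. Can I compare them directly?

Yes. Close readings can mislead when ethanol draws only part of the dye out of a biofilm and the portion left behind depends on treatment. That calls for another elution with acetic acid. Your layers dissolved entirely, so their dye is already in the solutions you measured.

Compare the blank-corrected values as planned, using cultures as replicates, and report the mean difference with its confidence interval. If that interval excludes changes large enough to matter, conclude that the DNA had no meaningful effect on staining.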